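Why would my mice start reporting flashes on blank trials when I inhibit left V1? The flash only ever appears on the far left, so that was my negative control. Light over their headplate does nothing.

My best bet is that inhibiting one hemisphere biases their reports, so left V1 may not be a neutral control. There are three causes worth considering, likeliest first.

1. Inhibition biases them towards "yes". Silencing one sensory cortex can favour "yes" when ipsilateral to the stimulus and "no" when contralateral, probably by unbalancing downstream circuits such as the two superior colliculi. This applies to whisker detection, though evidence is mixed, so check it in V1. Use a negative control outside visual cortex, such as trunk somatosensory cortex.

2. They mistake the glow for a flash. Light entering the brain can reach the retina from behind, especially at orange or red wavelengths, and the headplate control doesn't reproduce that path. Use the lowest effective power, raise the background luminance to keep them light adapted, and run a masking light of the same colour throughout every trial. Train with the mask until false alarms settle.

3. They perceive the change in cortical activity, particularly the rebound when inhibition ends. Keep the light on through the response window and ramp it down over 100 to 200 ms.

Start with the response times you already have. False alarms locked to light offset suggest rebound, while those following onset fit any of the three. Then deliver the same light to left V1 in two or three trained mice without opsin. If they respond too, the light itself is responsible. If you have no such mice ready, try a nonvisual site a similar distance from the eye, where persisting false alarms would point to the light. Also check that light is equally likely on blank and flash trials, or they can learn that it predicts reward.

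If the effect survives these fixes, compare left, right and bilateral V1 inhibition with light-off trials, matching power per site. Calculate d′ and criterion using each condition's own blanks. Opposite criterion shifts that cancel bilaterally support hemispheric bias. In that case, estimate V1's sensory contribution from the bilateral d′ loss, since comparing right with left would exaggerate the detection deficit.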